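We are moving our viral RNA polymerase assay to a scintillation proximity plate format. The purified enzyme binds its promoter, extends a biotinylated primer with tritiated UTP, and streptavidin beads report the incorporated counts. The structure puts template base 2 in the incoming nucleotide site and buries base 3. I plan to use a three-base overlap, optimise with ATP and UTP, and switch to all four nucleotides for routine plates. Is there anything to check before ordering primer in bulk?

Check that the signal survives that final switch. Your primer pairs one base past the incoming nucleotide site, called +1. On a firmly held template, such a primer can give modest counts in an incomplete mix and only background once the NTP matching the +1 base is present. Beads do nothing to change this, and extra duplex stability is no help when the protein buries the pairing partner.

Buy small amounts of your design and a version ending opposite base 2. Give each three sets of wells: without the +1-matching NTP, with it added, and with the complete mix. Make sure the first condition permits extension and label incorporation. Reject an overlap whose counts collapse as nucleotides are added. Competition for +1 is the likely cause, though the evidence is narrow and indirect, which is why these wells are worthwhile.

Your beads will miss products without biotin, so run two controls on a gel: no primer, and a dinucleotide matching the first two template bases. Active enzyme may give product only in the latter. Size a stalled product there too, expecting primer length plus last position copied minus overlap.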